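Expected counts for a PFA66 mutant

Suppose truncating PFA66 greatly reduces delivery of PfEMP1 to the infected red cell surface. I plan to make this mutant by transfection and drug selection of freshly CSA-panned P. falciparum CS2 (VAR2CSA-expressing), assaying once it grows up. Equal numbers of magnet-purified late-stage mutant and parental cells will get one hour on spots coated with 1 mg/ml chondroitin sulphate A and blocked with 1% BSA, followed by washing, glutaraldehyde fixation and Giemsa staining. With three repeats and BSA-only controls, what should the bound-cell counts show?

We can start from what holds a cell on the spot: VAR2CSA on its surface binds CSA strongly enough to survive washing. If little VAR2CSA arrives there, few cells should stay attached. Loading equal numbers of purified late stages keeps a growth difference from simply reducing the input.

Could we lose binding for another reason? Transfection and selection take weeks, during which parasites could switch to a PfEMP1 that does not bind CSA. The BSA spots would not reveal that. To mimic a severe delivery defect, though, most of the population would have to switch. We are starting with freshly panned CS2, whose var2csa expression is comparatively stable, and the drug does not select for a different variant. At an illustrative loss of 1% per cycle, twenty cycles would still leave about 80% expressing it. The transfection bottleneck could fix a rare switched founder, but that is an unlikely outcome from this starting population. Keeping the parent in culture alongside and checking var2csa transcripts in both lines would cover it.

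So we should see many parental cells on CSA, plausibly hundreds to thousands per square millimetre depending on loading and washing, and far fewer mutant cells in all three repeats. As a rough estimate, the mutant should give a tenth or less of the parental count, possibly approaching the BSA background, which should be near zero for both lines. That reduction would be the expected consequence of impaired PfEMP1 surface delivery.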